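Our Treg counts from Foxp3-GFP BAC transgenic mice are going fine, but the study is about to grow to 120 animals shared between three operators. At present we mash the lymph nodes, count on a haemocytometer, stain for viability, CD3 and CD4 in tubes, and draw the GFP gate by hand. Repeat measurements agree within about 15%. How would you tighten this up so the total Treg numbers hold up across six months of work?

Replace the haemocytometer with counting beads first, as manual counting is probably your largest avoidable error. Stain a fixed fraction of each suspension, add beads without washing, and collect at least 2,000 beads and 5,000 Tregs. A validated volumetric cytometer works equally well.

- Take the same named nodes and standardise mashing, rinsing and final volume, since beads can't correct for cells left behind.
- Run cells unfixed, hold fluorescence to daily bead targets, and use one gating template checked against a GFP-negative mouse.
- Reserve single reagent lots and include a frozen reference aliquot each session to reveal drift.
- Balance groups across operators and days, and analyse blind.

Before scaling up, check GFP against Foxp3 staining once, and have all three operators process one split suspension, aiming for a CV below 10%.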